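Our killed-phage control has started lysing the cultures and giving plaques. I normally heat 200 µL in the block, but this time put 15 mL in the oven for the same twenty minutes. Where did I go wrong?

The 15 mL almost certainly never spent long enough at temperature. A 200 µL sample in a snug metal block heats within a couple of minutes, but air transfers heat poorly, and you had 75 times the volume. It may still have been warming when you took it out. Even a 99.99% kill of a lysate at 10⁹ PFU/mL leaves 10⁵ PFU/mL, which is plenty to multiply and clear a culture.

The surest fix is to return to 200 µL aliquots in the block at your usual setting and pool them afterward. If you need bulk, use a water bath at that temperature, with the water above the sample level, and swirl occasionally. Put a thermometer in a matching tube containing the same volume of water, starting equally cold, and begin the twenty minutes only when it reaches the target. Avoid splashing lysate under the cap, where droplets stay cooler and can reseed the batch, and pipette the heated material into a fresh sterile tube.

Check each batch before using it. Plate 100 µL undiluted in a host overlay, spot a few tenfold dilutions, and include live phage as a positive control. Also incubate your usual assay dose with a liquid host culture overnight, since that can reveal rare survivors. You want no plaques and growth matching the untreated culture.

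To confirm the cause, reheat 200 µL of the failed batch in the block and plate it beside the oven material. If the plaques disappear, it was underheating. If they persist, check the block temperature and plate the host alone and with your broth and buffer to look for live phage contamination.

Repeat any comparisons that relied on this control. I'd make the replacement from fresh lysate of the same lot so that its heating history matches your earlier runs, then store it in tested, single-use aliquots.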